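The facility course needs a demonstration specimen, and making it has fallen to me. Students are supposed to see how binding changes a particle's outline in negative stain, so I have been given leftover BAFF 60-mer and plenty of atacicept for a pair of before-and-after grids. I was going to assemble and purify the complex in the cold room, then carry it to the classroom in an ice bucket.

Thinking it over, refrigeration would cost me the specimen. Atacicept-coated BAFF falls almost entirely out of solution on ice, and a routine clearing spin would remove it. That sediment is recoverable, however ruined it looks, because the coated cages redissolve whole at room temperature.

After confirming this on a drop of my mixture, I'll pellet the chilled batch, resuspend the solid in buffer on the bench, and run the sizing column at room temperature. The early peak will travel to class in an ordinary rack, without ice.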